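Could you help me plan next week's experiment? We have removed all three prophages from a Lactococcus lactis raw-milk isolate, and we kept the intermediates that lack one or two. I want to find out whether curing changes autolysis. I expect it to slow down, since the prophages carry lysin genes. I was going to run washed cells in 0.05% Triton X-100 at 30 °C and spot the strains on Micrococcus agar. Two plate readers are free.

Set your second reader to 37 °C, and make detergent-free buffer at that temperature a main comparison. Triton can erase a membrane-dependent difference, halos can miss it too, and plain buffer at 30 °C may produce too little lysis to show it.

1. Grow at least three separate cultures each of the parent and fully cured strain to OD600 0.6.
2. Spin at 5,000 × g for 15 minutes at 4 °C. Wash once in 50 mM potassium phosphate, pH 7.0, and resuspend to OD600 0.7.
3. Load every suspension with and without 0.05% Triton at both temperatures. If wells run short, preserve the 37 °C pair.
4. Read every 15 minutes, continuing if lysis is slight. Subtract blanks and calculate 100 × (1 − ODt/OD0).
5. Weigh each condition's strain gap against variation among cultures, then repeat on a fresh day.

Be ready for either direction, since prophages can also protect cells. Experience comes from one strain family, so let your plates show which condition discriminates. Test the intermediates there, then restore the suspected prophage to exclude mutations acquired during curing.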